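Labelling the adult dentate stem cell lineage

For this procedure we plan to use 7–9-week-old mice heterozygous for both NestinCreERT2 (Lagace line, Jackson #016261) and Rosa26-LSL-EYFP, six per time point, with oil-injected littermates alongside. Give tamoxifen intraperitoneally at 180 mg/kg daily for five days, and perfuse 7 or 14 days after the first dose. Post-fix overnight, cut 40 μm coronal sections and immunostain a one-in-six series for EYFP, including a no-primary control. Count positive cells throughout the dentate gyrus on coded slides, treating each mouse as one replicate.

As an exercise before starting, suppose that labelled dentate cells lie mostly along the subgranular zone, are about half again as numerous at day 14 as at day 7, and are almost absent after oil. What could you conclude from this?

Let's take the ingredients in turn, starting with the driver. Some nestin lines recombine in mature cells outside the neurogenic niche, which would blur lineage assignment. The Lagace line is comparatively restricted, however, and substantial ectopic labelling would scatter cells through the hilus, molecular layer and outer granule layer. We see mostly subgranular cells, so that concern doesn't hold up.

Oil and injections can cause irritation, but cannot rearrange the reporter, and the nearly blank littermates exclude appreciable leak or nonspecific staining. Fixation dims native EYFP, which we overcome by immunostaining, and sectioning losses should be similar at both times.

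Tamoxifen lingers and can alter proliferation. Since day 7 is only about three days after the last dose, late recombination and EYFP accumulation could supply some of the rise. That would matter if we were calculating a normal division rate, but it doesn't change which lineage we have marked.

We can conclude that the procedure gives tamoxifen-dependent, low-background labelling in the expected dentate stem and progenitor niche. The roughly 50% increase is consistent with those cells adding labelled progeny, although EYFP counts alone do not tell us how many remain stem cells or become neurons.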